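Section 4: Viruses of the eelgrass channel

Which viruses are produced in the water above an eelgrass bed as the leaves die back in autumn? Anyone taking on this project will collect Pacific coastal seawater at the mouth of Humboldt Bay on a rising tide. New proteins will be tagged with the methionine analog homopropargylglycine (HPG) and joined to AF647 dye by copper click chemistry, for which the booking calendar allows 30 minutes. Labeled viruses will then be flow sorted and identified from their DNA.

Change the booking to allow a six-hour reaction. With Pacific coastal water, the customary half hour can leave tagged viruses buried in noise, and an empty gate is easily misread as a lack of production. Six hours gives brighter viruses on a lower background in such water, with DNA that remains fit for sequencing.

1. **Tag for five days with 10 µM HPG.** Reproduce the bay's temperature and light cycle to keep conditions natural. Carry an HPG-free bottle through every step to measure background.
2. **Concentrate on 100 kDa filters.** Rinse with 0.02 µm-filtered phosphate-buffered saline. Viruses are retained while free HPG passes through.
3. **Purge buffers and reagents with argon.** This drives out oxygen.
4. **Assemble 250 µL reactions from fresh reagents.** Final concentrations are 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide. Ascorbate reduces copper to its catalytic form, THPTA binds it, and aminoguanidine traps reactive by-products.
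5. **Cap the tubes and leave them for six hours, in darkness at room temperature.** Protect this step when the schedule is tight. The added time is probably what improves the signal, though oxygen removal could play a part.
6. **Wash, then add SYBR Gold.** Washing clears unreacted dye, and the second stain reveals nucleic acid.
7. **Gate on AF647 versus side scatter.** Use the six-hour HPG-free control for the threshold, because a shorter reaction has a different background. For poorly resolved viruses, try 0.2 µm filtration, remembering that it takes out most cells and many giant viruses.
8. **Inspect by microscopy.** Particles should carry both stains.
9. **Lyse and run multiple displacement amplification.** A sort holds very little DNA, so it must be copied. Assess damage separately if the project requires intact genomes.

Submit the amplified DNA from the six-hour sort for sequencing.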